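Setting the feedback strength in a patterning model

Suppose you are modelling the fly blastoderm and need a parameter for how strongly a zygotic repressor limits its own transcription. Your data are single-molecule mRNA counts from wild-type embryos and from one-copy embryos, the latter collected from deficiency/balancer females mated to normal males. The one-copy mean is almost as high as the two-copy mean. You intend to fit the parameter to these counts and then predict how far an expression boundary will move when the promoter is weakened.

Counts like these arise from two changes made together: the embryo loses a gene copy, and its egg is built by a mother short of perhaps dozens of genes. An altered egg can raise expression of even a strictly zygotic gene, so that partial compensation looks complete. A fit would credit that rise to feedback and predict too stable a boundary, however many embryos you counted.

Before fitting, mate deficiency males to females of the same genotype as the control mothers. Repeat the original cross alongside. For each direction, calculate R, the one-copy mean divided by the two-copy mean. The fraction of lost expression recovered is 2R − 1, so an error of 0.2 in R shifts compensation by 40 percentage points. Bootstrap embryos for intervals on both ratios and their difference.

Fit the model to the paternal ratio, carry its interval into the boundary prediction, and report both directions. Evidence for this bias is narrow, and your deficiency could shift expression either way or not at all. Until you have measured it, treat the prediction as provisional.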